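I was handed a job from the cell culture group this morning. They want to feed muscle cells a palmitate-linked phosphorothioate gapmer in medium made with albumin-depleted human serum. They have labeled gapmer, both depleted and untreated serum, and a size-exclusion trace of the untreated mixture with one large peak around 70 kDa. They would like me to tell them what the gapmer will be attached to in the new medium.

My first thought is LDL, which binds such conjugates tightly. But there is very little LDL in molar terms, and the phosphorothioate backbone has partners of its own. Histidine-rich glycoprotein (HRG) binds at low nanomolar levels without needing palmitate, and it runs near albumin. So the peak could stay where it is, and even the existing trace doesn't prove albumin binding.

I need Kd values, with and without palmitate, for albumin, HRG, transferrin, HDL and LDL. Then I'll divide each binding-site concentration by its Kd to get w, estimate shares as w/(1 + Σw), and total them by elution window with albumin left out.

I must measure concentrations in the finished medium. Depleted serum cannot compensate as a knockout animal does, and the resin may have removed other proteins. Dilution also matters, because their dose could saturate HRG and invalidate my trace-level formula.

The support for HRG is slim and comes from mouse plasma. I'll run the actual medium at their dose beside free and unconjugated probe, then remove HRG and add it back before naming it.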